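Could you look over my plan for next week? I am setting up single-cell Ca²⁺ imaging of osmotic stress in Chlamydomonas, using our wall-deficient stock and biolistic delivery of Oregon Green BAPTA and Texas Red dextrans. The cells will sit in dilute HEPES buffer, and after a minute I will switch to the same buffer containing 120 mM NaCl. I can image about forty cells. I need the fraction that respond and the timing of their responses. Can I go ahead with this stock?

Yes, you can. Wall-deficient strains become a poor choice when the shock is hypo-osmotic, because they can remain flat in near-water conditions that make walled cells spike. Your switch adds 120 mM NaCl, and wall-deficient cells can respond readily to that. Keep your stock and run the ordinary salt experiment.

1. After loading, leave the cells for two hours. Choose motile ones that contain both dyes.
2. Let them attach, then perfuse at 3 ml/min with 5 mM HEPES at pH 7.4, 1 mM KCl and about 300 µM free Ca²⁺. Keep calcium the same in both reservoirs, and avoid levels such as 10 mM, which provoke spikes unaided.
3. Acquire both colours at 3-5 frames per second through your resting minute and the salt exposure. Note when the salt reaches the chamber, so that tubing delay does not inflate your response times.
4. Give a few separate chambers a switch between two reservoirs of plain buffer. This will show whether the valve or flow produces apparent events.
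5. For each cell body, calculate the green/red ratio, R. Apply a Savitzky-Golay filter with window 5 and order 2, and obtain the baseline, R₀, by asymmetric least squares. Leave the flagella out, since their signals are independent.
6. Call a response when R/R₀ stays above 1.03 for two or more consecutive frames, and confirm that this rarely happens in the buffer controls.
7. Report responders divided by cells tested, with a binomial confidence interval. Measure each delay from salt arrival to the first threshold crossing.

Expect a typical responder to give a single spike. A majority may well respond, although the evidence covers few strains, so use your first session to see how yours behaves. Describe the outcome as this strain's response to NaCl, since it will not predict sensitivity to other stimuli.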